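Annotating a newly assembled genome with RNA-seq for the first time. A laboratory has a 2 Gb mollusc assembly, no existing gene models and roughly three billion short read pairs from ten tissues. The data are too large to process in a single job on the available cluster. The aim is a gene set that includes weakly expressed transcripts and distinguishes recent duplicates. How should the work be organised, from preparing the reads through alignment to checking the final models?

I would align each library separately, assemble transcripts by tissue, and combine that evidence with protein homology in BRAKER3. Alignment can be split if the final pass uses a shared junction list, but chunks should be merged before transcript assembly so that weak transcripts retain their coverage.

- Check the assembly first with BUSCO, read depth and a k-mer spectrum. Molluscs are often highly heterozygous, and retained haplotigs mimic recent duplicates. Purge cautiously, then soft-mask with RepeatModeler and RepeatMasker, keeping host gene families out of the repeat library.
- Trim mates together with fastp, lightly, and confirm strandedness on a subset.
- Align consistently sized batches of 20 to 50 million pairs using HISAT2 with --dta and the correct strand setting. Eight cores and 32 GB per job is a reasonable start. Each batch learns its own junctions and may miss alternative placements, so some reads that fit both copies of a duplicate could look unique. Pool well-supported junctions across tissues, then realign with that shared list (--known-splicesite-infile) and --no-temp-splicesite. This should remove the dependence on batching, but check by aligning a manageable subset whole and split, then comparing unique reads and secondary alignments. Keep multimappers, since discarding them removes evidence for duplicates.
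- Merge BAMs by tissue, run StringTie, and combine the results with its merge mode, lowering the abundance filters to retain weak transcripts. If a tissue is too large, divide its BAM by whole scaffolds.
- Run BRAKER3 with the alignments and metazoan OrthoDB proteins, supplemented with good mollusc proteomes. Its filtering can drop weakly supported genes, so recover missing loci from StringTie with TransDecoder, and from miniprot protein alignments. Require homology, reliable splicing or detection in several libraries.
- Assess one protein per gene with BUSCO and OMArk. Protein completeness should approach or exceed the genome's BUSCO score. Look for excess single-exon genes and transposon proteins, and inspect about 50 loci in a browser, especially tandem arrays, where models often fuse.

Accept recent duplicates when each copy has normal genomic read depth and distinct flanking sequence. Half depth suggests two alleles. Short reads cannot show which of two nearly identical copies is expressed, so if those genes matter, Iso-Seq on pooled tissues is the best addition. Run one tissue through the whole process first to measure memory, time and disk needs.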